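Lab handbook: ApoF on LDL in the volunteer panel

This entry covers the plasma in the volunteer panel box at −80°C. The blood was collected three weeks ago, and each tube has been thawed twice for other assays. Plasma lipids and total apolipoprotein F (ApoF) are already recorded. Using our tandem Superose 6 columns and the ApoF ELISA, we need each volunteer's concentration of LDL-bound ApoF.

These tubes have been frozen for only three weeks. After many months at −80°C, ApoF shifts from LDL into a peak near 96 kDa, which must then be added to the LDL value. However, the profile holds for at least two months and through several thaws, so measure this panel in the ordinary way.

1. Filter the thawed plasma at 0.45 µm to protect the columns. Keep the recorded lipid values, because filtering can remove up to half the triglyceride.
2. Load 250–500 µL and collect 1 mL fractions. Note the exact load, since the final concentration depends on it.
3. Measure cholesterol across the fractions, because this locates LDL.
4. Assay ApoF across the entire LDL peak. Stop at the valley before the 470 kDa peak, which is HDL-associated and would inflate the result.
5. Multiply each LDL fraction's concentration by its volume, add the amounts, and divide by the load to express the result per mL of plasma.
6. Report that value without correction. Include the storage time so that later users can see why none was needed.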